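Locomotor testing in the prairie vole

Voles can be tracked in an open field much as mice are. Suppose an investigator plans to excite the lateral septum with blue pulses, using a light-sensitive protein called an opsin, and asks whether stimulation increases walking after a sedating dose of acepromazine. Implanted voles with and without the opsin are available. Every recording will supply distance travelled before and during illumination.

Light controls must share the drug state of the experimental animals. In mice given the dopamine blocker raclopride at 1 mg/kg, walking increases during green pulses to the ventral hippocampus even without an opsin. Undrugged opsin-free mice show no such increase. Whether sedated voles behave likewise is unsettled, but if they do, drug-free controls would make ineffective stimulation look successful.

Begin by giving the opsin-free voles two tethered acepromazine sessions, one lit and one unlit, in counterbalanced order. Compare identical minutes. A greater rise or smaller fall with illumination implicates light, so try shielding the fibre connections and retest. Similar rises indicate drift, which calls for time-matched comparisons and varied light onset. No rise and no difference, with narrow confidence intervals, means the problem is negligible.

Whatever the outcome, give both groups drug and vehicle in counterbalanced order, matching light and previous exposure. Subtract baseline from light-on distance per minute, avoiding percentages, which low baselines inflate. Within each treatment, subtract the control mean from the opsin mean. Conclude that stimulation works under acepromazine only when the drugged difference has a confidence interval above zero.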